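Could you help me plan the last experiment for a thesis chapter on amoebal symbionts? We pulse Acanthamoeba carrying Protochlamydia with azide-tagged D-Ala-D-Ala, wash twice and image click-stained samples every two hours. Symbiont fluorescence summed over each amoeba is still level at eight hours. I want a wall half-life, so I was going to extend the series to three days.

A longer series could still mislead you, because symbionts may rebuild rapidly from retained probe, even with unlabeled dipeptide competing.

Start by finding a quick, reversible synthesis blocker that abolishes labeling during a pulse. Don't assume MreB inhibitors work in your species. Add it after washing, alongside vehicle controls, and fix at 0, 5, 15, 30, 45 and 60 minutes, then hourly. Release extra wells into probe-free medium after one hour, since rebounding signal reveals a reservoir. If the symbionts stay intact, fit blocked totals to A·exp(−kt) + C and report ln(2)/k as the half-life during arrest.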